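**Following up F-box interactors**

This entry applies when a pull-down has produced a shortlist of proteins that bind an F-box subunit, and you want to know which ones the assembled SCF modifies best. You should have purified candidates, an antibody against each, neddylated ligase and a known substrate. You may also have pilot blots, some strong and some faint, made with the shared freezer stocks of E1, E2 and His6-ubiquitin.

1. **Obtain untagged ubiquitin for the ranking.** This is the most important choice. His6-ubiquitin can make a good substrate look poor while the known substrate performs perfectly, so giving everything the same stock does not ensure fairness. If a tag is essential, validate it against untagged ubiquitin on every candidate.

2. **Assemble reactions at 30°C.** Begin with 75 µM ubiquitin, 0.2 µM candidate, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP. Omit ligase from a parallel set to measure background.

3. **Quench samples in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes.** Early samples distinguish substrates that eventually reach the same endpoint.

4. **Run Cdc34 and UbcH5b separately.** They can differ in speed and in whether they build chains or attach single ubiquitins. Sluggish UbcH5b reactions may need 1 µM E2 and 150 nM ligase.

5. **Blot for the candidate and calculate 1 − U(t)/U(0).** U is its unmodified band, imaged without saturation. Rank by initial ligase-dependent conversion rate, because ladder intensity depends on the antibody.

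6. **Revisit every faint or blank pilot.** Compare equal concentrations of tagged and untagged ubiquitin on that candidate and a strong substrate, with all else fixed. Selective recovery means that the pilot ranking was biased. Similar improvement in both suggests a general tag or stock defect. No improvement directs you to the E2, folding, binding or priming. A Flag-ubiquitin arm helps show whether the trouble is peculiar to His6.

7. **Keep conclusions within the evidence.** Ligase-dependent pilot positives remain valid, but regulation in cells needs its own experiments. The tag effect has only limited, qualitative support, and its frequency and mechanism are unknown. Do not excuse a candidate from step 6 because of its charge, or assume that Flag is always safe.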